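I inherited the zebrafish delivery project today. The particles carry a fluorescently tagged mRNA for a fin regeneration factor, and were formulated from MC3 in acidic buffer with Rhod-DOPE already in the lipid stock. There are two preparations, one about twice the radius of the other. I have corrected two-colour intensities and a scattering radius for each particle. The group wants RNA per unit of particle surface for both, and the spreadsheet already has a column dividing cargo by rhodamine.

Reporting that column would probably tell the group that both preparations carry equal RNA per surface, when at equal internal concentration the larger particles carry twice as much. The trouble is the denominator. Although Rhod-DOPE looks like a shell phospholipid, it is an anion, and MC3 is a cation at mixing pH. It can be swept inside with the RNA, so that both signals grow with volume and size cancels out.

I need the dye's exponent first. Leaving out particles with no cargo, I will regress log rhodamine on log scattering radius. A slope around 3 means volume, and one around 2 means area. If I get 3, I will rename the column as relative RNA concentration and calculate the requested quantity as cargo intensity divided by 4πr².

I should also plot log dye against log cargo, since that largely sidesteps sizing errors. With even loading, a volume label gives 1 and a surface label gives 2/3. The charge explanation has not been tested directly, and our recipe may behave differently, so I will request a batch with fluorescent PEG-lipid as a true area reference.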